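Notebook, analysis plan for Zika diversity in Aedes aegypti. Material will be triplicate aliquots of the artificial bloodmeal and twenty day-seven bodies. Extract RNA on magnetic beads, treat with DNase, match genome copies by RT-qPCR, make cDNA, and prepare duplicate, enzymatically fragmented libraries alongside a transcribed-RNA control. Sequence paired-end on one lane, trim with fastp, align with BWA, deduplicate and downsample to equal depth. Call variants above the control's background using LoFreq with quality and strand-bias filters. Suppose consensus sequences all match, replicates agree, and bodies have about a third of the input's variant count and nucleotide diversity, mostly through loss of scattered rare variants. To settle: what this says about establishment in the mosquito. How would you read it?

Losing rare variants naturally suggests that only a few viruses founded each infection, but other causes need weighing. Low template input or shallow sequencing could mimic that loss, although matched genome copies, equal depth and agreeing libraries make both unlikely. Could the input instead be falsely diverse? The transcribed control captures library and sequencing errors, but it never touches blood. Haem and iron can promote oxidation, and oxidised guanine pairs with adenine during copying, producing scattered, rare G>U calls. Once in cDNA, these pass quality and strand filters, and aliquots of one meal could all share the excess. Day-seven bodies hold newly replicated virus, long after the blood was digested, so they would appear to have lost exactly this kind of variant. Damage is only a possibility, but it predicts your result.

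Before inferring a bottleneck or selection, I would compare all twelve substitution types in genome orientation between meal and bodies. If rare G>U is enriched in the meal, recalculate diversity without it in every sample. Only the gap that remains supports narrowing in the mosquito.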